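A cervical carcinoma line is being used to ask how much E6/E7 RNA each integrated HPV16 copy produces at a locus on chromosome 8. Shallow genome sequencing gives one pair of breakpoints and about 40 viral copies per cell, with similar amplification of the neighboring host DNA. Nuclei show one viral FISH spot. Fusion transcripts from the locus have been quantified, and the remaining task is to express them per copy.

Derive the denominator from how arrays generate reads. Alternating virus-host repeats multiply their junctions. A virus-only array has two host junctions however long it grows, so shallow sequencing can miss it. Neighboring FISH spots merge, and approximate depth agreement cannot exclude it. Thus, 40 = alternating copies + virus-only copies.

Cutting once per viral genome separates these terms on a virus-probed Southern blot: alternating repeats yield junction bands, while virus-only repeats yield 7.9 kb. If junction bands carry fraction f of the signal, divide the RNA by 40f. Check that count by fiber-FISH with viral and flanking probes.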